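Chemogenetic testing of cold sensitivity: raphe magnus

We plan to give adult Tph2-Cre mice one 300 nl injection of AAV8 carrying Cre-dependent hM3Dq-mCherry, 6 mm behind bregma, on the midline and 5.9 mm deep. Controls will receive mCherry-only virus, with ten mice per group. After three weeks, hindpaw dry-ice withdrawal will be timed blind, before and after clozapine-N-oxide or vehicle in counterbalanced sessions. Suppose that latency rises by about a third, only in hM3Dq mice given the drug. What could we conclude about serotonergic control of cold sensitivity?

With a midline injection, I would first consider whether virus reaches the serotonergic neurons of the lateral paragigantocellular region. A 300 nl volume corresponds to a sphere roughly 0.4 mm in radius before further spread through tissue, while the lateral cells lie roughly 0.5 to 1 mm out. Some may be labelled, but expression should be concentrated medially, and a sparse fringe is unlikely to drive the whole effect. Those cells are also serotonergic, so spread would alter only the anatomical attribution, which routine mCherry mapping will settle.

A longer latency could also reflect slower movement or altered paw temperature, since neighbouring raphe neurons influence motor output and skin blood flow. However, serotonergic drive generally facilitates motor neurons, and a paw resting on glass is partly equilibrated with that surface. Either effect would have to be appreciable to add a third to the latency. Paw temperature and rotarod measurements would be useful support, but neither is the likeliest explanation.

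Clozapine-N-oxide can convert to clozapine, but the unchanged drug-treated mCherry mice exclude that as the cause by itself, just as the vehicle sessions exclude receptor expression alone.

You could conclude that activating Tph2-expressing neurons in and around raphe magnus is sufficient to reduce behavioural sensitivity to hindpaw cold, consistent with descending inhibition. This would not show that they normally set cold sensitivity, which requires silencing them, or that serotonin rather than a co-transmitter mediates the effect, which requires spinal antagonists or Tph2 depletion.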